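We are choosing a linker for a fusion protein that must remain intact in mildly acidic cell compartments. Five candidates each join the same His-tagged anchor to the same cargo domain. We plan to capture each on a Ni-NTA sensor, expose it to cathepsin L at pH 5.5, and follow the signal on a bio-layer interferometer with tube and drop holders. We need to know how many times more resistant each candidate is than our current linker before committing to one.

Carry out the last wash and the digestion in 4 µL drops, after clearing excess protein in a 250 µL tube. The need for this follows from the ratio you want.

Let c be a candidate's cleavage rate and c₀ that of the current linker. Its fold resistance is R = c₀/c. The sensor, however, reports all departing protein, including a leak d caused by acid weakening the tag's binding. Raw slopes therefore give

apparent R = (c₀ + d)/(c + d).

In a tube, d is a few percent of the loaded signal each minute. As c approaches zero, apparent R approaches a ceiling of 1 + c₀/d, so good and excellent linkers look alike. In a drop, d essentially disappears and the ratio returns to c₀/c. The probable reason is that intact protein rebinds locally, which untagged cargo cannot do.

For every construct, shake at 2200 rpm and use the same buffer throughout.

1. Establish the baseline for 30 seconds in a tube.
2. Load to saturation from a drop, with 14 µM for 60 seconds as a first attempt, and match loading between constructs.
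3. Spend 60 seconds washing in a tube. A continuing downward drift is expected here.
4. Spend 30 seconds in a clean buffer drop, where the signal should hold steady after the transfer shift.
5. Change to a 4 µL drop of cathepsin L, at a fixed concentration within its proportional range.
6. Measure −Δsignal/Δtime while it is linear, from around 2 to 10 seconds. Subtract that construct's drop blank, leaving the tube slope out of the calculation.
7. Divide the current linker's rate by the candidate's. If a candidate is indistinguishable from its blank, report only a lower bound on R.

Level drop baselines are not established for all substrates and buffers, and rebinding has not been tested directly. Run buffer and fully inhibited enzyme with each construct for the whole measurement, staying under about five minutes per drop. Persistently falling blanks call for a different means of capture.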